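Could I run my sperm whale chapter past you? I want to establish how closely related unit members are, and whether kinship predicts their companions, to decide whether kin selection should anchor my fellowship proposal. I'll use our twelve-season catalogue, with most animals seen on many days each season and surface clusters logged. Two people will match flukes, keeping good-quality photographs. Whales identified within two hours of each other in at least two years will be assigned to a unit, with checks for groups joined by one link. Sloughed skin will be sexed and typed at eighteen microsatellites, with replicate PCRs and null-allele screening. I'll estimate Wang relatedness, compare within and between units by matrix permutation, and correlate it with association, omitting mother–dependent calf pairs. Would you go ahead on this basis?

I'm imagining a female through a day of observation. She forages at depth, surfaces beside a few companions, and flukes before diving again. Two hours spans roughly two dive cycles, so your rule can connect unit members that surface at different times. But what happens to her links as the seasons pass? Any two years can create one, and nothing ever removes it. Suppose her unit lives apart from another for eight seasons and then gradually joins it. Many pairs will qualify, so your single-link check will pass, and the two will count as one unit for all twelve seasons. Two matrilines that are often apart could be lumped in the same way. If those sets are not close kin, mean relatedness within the unit falls, while kinship can appear to predict companionship strongly because each set mostly keeps its own company.

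This would matter little in a short record with stable membership, or if every unit stayed cohesive each year. The risk grows with a long record in which relationships have had time to change. I can't tell whether yours have, but twelve seasons allow it, and your frequent sightings let you look.

I would go ahead with the unit list treated as provisional. Before consulting genotypes, build a network for each unit in each well-observed year, using daily half-weight indices from surface clusters, and take modularity above about 0.3 as a sign of subdivision. Where subsets move steadily from separation to near-constant company, keep the original units and record the merger. Where they merely fluctuate, keep one unit and label its subsets. Then run the kinship tests both pooled and split before resting the fellowship on them.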